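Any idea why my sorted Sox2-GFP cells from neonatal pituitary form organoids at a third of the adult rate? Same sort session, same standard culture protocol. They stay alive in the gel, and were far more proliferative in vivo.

My best guess is the medium, if yours is the factor-rich adult recipe, which can suppress neonatal organoid formation. Neonatal stem cells express more Fgf10, Igf1 and noggin themselves, so the supplements may be excessive, though that explanation is unproven. The adult cells make a general reagent or sorter problem unlikely.

The quickest test is to split both ages between complete and reduced medium. Keep your supplemented base with RSPO1, EGF, SB202190 and cholera toxin at the usual doses, and leave out FGF2, FGF8, FGF10, SHH, IGF-1, noggin, A83-01 and nicotinamide. Neonatal yield should rise sharply while adult yield holds.

If they still lag, they may depend on signals that sorting removes, so try an add-back in reduced medium. Plate a fixed number of neonatal GFP-positive cells, say 2,000 per 10 µl dome, alone or with a three- to fivefold excess of their GFP-negative neighbours. Include negative cells alone and your adult control, and count GFP-positive organoids at days 7 and 14 to catch slow starters. In parallel, try WNT3A with fresh R-spondin, or about 3 µM CHIR99021, since WNT helps drive postnatal pituitary growth. Rescue by neighbours or factors supports a missing signal, and conditioned medium can then tell you whether soluble factors are enough.

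The next possibility is that the gate captures a different population at each age. Many neonatal Sox2 cells are heading towards differentiation, and GFP can persist after SOX2 protein has gone. Sort bright and dim cells separately, and stain a sample for SOX2, SOX9 and the lineage factors PIT1, TPIT and SF1. If the bright cells perform at least as well as adult ones, tighten the gate.

Less likely, the softer neonatal tissue is being overdigested, leaving cells alive but arrested. Suspect that if unsorted neonatal cells improve with a shorter digest. Use a 100 µm nozzle at low pressure, and keep 10 µM Y-27632 in the collection tube and for the first three days.

If you mainly need organoids, pool the litter and plate unsorted anterior lobe cells as small clusters in reduced medium. IL-6 at about 20 ng/ml prolongs passaging but adds little to initial neonatal formation. Compare efficiency again after one passage, because catching up would suggest the deficit lies in getting started rather than in self-renewal.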